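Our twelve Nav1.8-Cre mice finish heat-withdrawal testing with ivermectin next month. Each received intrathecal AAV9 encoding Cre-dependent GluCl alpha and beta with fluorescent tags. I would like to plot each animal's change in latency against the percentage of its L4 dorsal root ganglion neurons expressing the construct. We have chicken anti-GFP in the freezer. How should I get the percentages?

A quick antibody count would probably understate coverage and blur your correlation, because tagged GluCl can be too faint to distinguish from background. Detect the tag's mRNA with RNAscope instead. At fixed imaging settings, score about 300 neurons per mouse, calling positives above the mean plus two standard deviations of negative-control-probe sections. Measure leak in Cre-negative mice injected with the same viruses, as uninjected animals cannot show it. The size of any antibody undercount is unknown, so compare both methods on adjacent sections before trusting your anti-GFP.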